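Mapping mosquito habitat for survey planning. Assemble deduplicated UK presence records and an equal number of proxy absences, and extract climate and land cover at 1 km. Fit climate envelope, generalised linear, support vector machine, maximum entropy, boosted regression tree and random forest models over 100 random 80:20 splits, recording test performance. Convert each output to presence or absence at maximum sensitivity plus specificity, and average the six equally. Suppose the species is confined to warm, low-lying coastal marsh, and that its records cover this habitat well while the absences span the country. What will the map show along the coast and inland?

Let's imagine that our test scores look good but the map sends surveyors to the wrong places, and work backwards. Could one unsuitable algorithm be responsible? The climate envelope might accept warm inland lowlands, for example. But we convert each output to a vote, so one model can move the average by only one sixth. Where the others agree, we get 0.17 instead of zero, or 0.83 instead of one. It could tip a marginal cell, but cannot reverse the main pattern.

What could our random splits miss? All six models might learn to separate warm lowlands from the rest of Britain and still score well against nationwide absences. To spoil the map, though, most would have to overlook the marsh itself. We have land cover and records that cover the habitat well, so we should expect only limited spillover into similar wet lowlands.

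We should therefore see high agreement in patches along warm, low-lying coastal marshes and estuaries, mainly in the south and east. Cold or rocky coasts and most inland cells should score at or near zero, with intermediate values around marsh edges and some inland wetlands. We can prioritise surveys accordingly, reading the values as model agreement on suitability.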